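A climbing signal in a yeast heme-reduction assay is easily read as high activity. But recovering the heme with the customary 40% pyridine itself drives the reading up, probably because injured cells leak reducing substances. A brief wash in 10% gives fairly stable readings.

Likewise, bacterial culture fluid can look poisonous to human cells when the growth broth is responsible. Bile duct cells withstand amounts of MRS broth that badly harm bronchial cells, so a borrowed dose exaggerates bacterial toxicity.

Both assays inherit a concentration from elsewhere, then report cell distress as the effect being sought.

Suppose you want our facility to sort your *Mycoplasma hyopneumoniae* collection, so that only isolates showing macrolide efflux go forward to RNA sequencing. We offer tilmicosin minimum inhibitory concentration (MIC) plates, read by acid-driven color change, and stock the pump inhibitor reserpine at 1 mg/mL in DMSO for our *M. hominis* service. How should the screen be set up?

Reserpine corresponds to the pyridine or broth, and our existing service offers the tempting recipe. Bacteria that tolerate it poorly will acidify late, which can depress the MIC and send the wrong isolates for sequencing. Unlike the yeast wash, this exposure must last the whole assay, leaving concentration as the thing to adjust.

The usual 20 µg/mL inhibits *M. hyopneumoniae* growth, so request 5 µg/mL. Limited strain data indicate that this preserves both normal growth and large MIC shifts. Dilute our stock 1:100 in medium and use 100 µL per 200 µL well. Alongside, incubate each isolate without antibiotic at 0, 5, 10 and 20 µg/mL, with DMSO matched. Reject any dose that delays the color change, and go lower if 5 fails.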